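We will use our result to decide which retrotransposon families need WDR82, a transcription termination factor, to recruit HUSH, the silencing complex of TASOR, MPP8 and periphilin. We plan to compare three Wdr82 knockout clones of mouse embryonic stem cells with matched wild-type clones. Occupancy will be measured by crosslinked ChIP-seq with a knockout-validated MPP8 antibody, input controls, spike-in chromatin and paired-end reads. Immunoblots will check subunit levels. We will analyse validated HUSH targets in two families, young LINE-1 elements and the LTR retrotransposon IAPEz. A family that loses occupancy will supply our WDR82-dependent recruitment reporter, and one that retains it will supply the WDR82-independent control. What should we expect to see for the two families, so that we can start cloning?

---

HUSH engages transcribed targets through nascent RNA, and WDR82 links it to termination, so losing occupancy at young LINE-1 elements is plausible. But MPP8 also has a chromodomain that binds H3K9me3, and IAPEz carries abundant H3K9me3 laid down by KRAB zinc-finger proteins, KAP1 and SETDB1 without needing HUSH.

Is that second route large enough to matter? A seven-kilobase IAPEz spans about 35 nucleosomes, or 70 H3 tails. Packed within a radius of 50 to 100 nanometres, those tails reach roughly 30 to 200 micromolar, comparable to or above the micromolar dissociation constants of chromodomains. Crosslinking could therefore capture substantial MPP8 whether or not TASOR and periphilin accompany it. If this route supplied 80 percent of the signal, complete loss of WDR82-dependent recruitment would lower the total by only a fifth. Knockout validation shows that the antibody sees MPP8, and immunoblots show that the partners exist, but neither places the whole complex there.

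Repeat mapping seems less serious. Paired reads from 300-base fragments at one percent divergence cover only about three differences, so some young copies will be ambiguous. However, the ambiguity is shared between genotypes, and pooling by family preserves a large change.

Clone variation and global shifts also look manageable. With 20 percent scatter, three clones per genotype give about 16 percent error on a ratio, enough to see a severalfold fall, and the spike-in protects against normalising it away. That same error would easily conceal the loss of a fifth, though, making IAPEz look unaffected.

My forecast, held with moderate confidence, is that MPP8 will fall at young LINE-1 elements and largely persist at IAPEz. The risk is mistaking that persistence for WDR82-independent HUSH recruitment, when it may be MPP8 alone binding existing heterochromatin. Start cloning the LINE-1 reporter, but run TASOR ChIP on the same chromatin before choosing the control, and accept IAPEz only if TASOR stays too. Both families may turn out to need WDR82 for the complete complex.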